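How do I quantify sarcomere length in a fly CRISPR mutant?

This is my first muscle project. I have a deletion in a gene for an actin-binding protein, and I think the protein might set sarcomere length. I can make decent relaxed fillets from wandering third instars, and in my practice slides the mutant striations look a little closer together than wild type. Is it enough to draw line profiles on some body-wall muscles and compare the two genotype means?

Best answer: You need to compare fibres of similar length. Third instars vary in size and their sarcomeres lengthen as they grow, so an undersized mutant can look defective.

The error is roughly the slope of sarcomere length on fibre length times the groups' difference in mean fibre length. With 8.5 µm sarcomeres, a 10% mismatch could contribute 0.85 µm. That is pessimistic, because fibres also add sarcomeres, but genuine effects may be just 1–1.5 µm.

1. Collect larvae of comparable size. Avoid Tubby controls, including TM6B siblings, because the marker shortens sarcomeres.
2. Stick to one muscle, say VL3, and measure both its sarcomeres and its length between attachments. Pin uniformly, since stretching increases both.
3. Plot these against each other for each genotype in a pilot. Other labs have had mixed results, so see whether your flies show the relationship.
4. Lock in a fibre-length window before the real experiment. A practical, unvalidated starting point is 400–500 µm, which you should move to where your genotypes overlap. Dissect extras, and if there is little overlap, collect better-matched animals instead of extrapolating.
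5. Compare genotypes using each larva's mean over eligible fibres, and report the exclusions.
6. Make sure the retained fibre lengths are balanced. Fit `sarcomere_length ~ genotype + fibre_length + batch` to the larval means and test whether the slopes differ. An effect that disappears may have been size alone.

If the deletion itself shortens fibres, perhaps by hypercontraction, matching can erase a true effect. Show matched and unmatched results in that case, and weigh the larvae. Counting sarcomeres adds no confirmation, because equally long fibres with shorter sarcomeres must contain more.

Before saying your protein sets length, measure crawling, since reduced contraction can lengthen sarcomeres. Stain myosin as well, because the A-band can change along with the I-band. Repeat the pilot if you switch muscle, stage or species.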